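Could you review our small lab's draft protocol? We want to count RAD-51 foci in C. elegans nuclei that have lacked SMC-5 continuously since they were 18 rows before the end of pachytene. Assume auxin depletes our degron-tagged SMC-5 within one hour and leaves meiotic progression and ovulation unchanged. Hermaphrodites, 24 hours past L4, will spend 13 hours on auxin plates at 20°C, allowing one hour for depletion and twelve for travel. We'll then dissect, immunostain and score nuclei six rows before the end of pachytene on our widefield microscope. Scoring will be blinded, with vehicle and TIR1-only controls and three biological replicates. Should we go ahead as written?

I need the scored nuclei to have been 18 rows from the end of pachytene when depletion finished. They are scored at six rows, so the protocol assumes twelve rows of travel in twelve hours. Depletion time and any effect of auxin on progression are covered by the stated assumptions. The controls and blinding are sound, and widefield stacks should resolve RAD-51 foci adequately.

That leaves the speed. Unchanged progression tells me that nuclei move normally, but gives me no rate. As I recall, the familiar one row per hour comes mainly from following labelled nuclei through the more distal gonad. To carry it into late pachytene, I need the ratio of nuclei passing per hour to nuclei per row to stay about the same.

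Both quantities change here. Apoptosis removes a large share of nuclei, while the survivors enlarge and rearrange toward single file. Ovulation takes only about two or three oocytes per arm per hour. If I guess five to ten nuclei per row near pachytene exit, that outflow implies roughly 0.2 to 0.6 rows per hour. Movement could be faster upstream, where fewer nuclei have died, so I can't use this as a replacement rate. Still, at half a row per hour, my scored nuclei would have lost SMC-5 only twelve rows from the end, retaining it through half the intended stretch. None of the controls would reveal that.

I could simply extend the exposure, but overshooting would remove SMC-5 earlier, when more breaks are being formed and repaired, and change what the foci mean.

The risk of scoring the wrong depletion window is substantial enough that I wouldn't go ahead as written. I would first run an EdU pulse-chase at 20°C, timed so that the labelled front crosses rows 18 to six in worms of the experimental age, then set the auxin exposure to that transit time plus one hour.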